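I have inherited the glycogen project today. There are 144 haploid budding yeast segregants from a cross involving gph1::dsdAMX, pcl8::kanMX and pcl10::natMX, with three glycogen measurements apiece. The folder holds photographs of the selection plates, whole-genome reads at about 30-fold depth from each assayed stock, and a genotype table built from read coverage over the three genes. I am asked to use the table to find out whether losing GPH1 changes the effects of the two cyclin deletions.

My first question is where the genotype labels came from, since every coefficient will depend on them. If the GPH1 column had been read off D-serine plates, I would regard it as provisional. That selection can misclassify far more progeny than antibiotic selections do, and neither well-behaved parents nor an even allele split would reassure me. I would want PCR on every segregant before fitting anything.

But this column came from sequence coverage, for every strain, using the stocks that were assayed. Growth on D-serine never entered into it. I already have molecular genotypes, so extra PCR is unnecessary and I can use the table as requested.

This is my order of work.

1. I will join the genotype table to the glycogen values by strain identifier, checking for duplicated or unmatched names.
2. I will give the coverage summary the usual look. Deleted genes should show only background reads, and intact ones should resemble their surroundings. Any unresolved call stays missing.
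3. I will count the eight genotype classes. Independent segregation would put about 18 strains in each, and a sparse class will mean wider intervals.
4. I will average each strain's three measurements on the log scale, because the segregant is my independent unit.
5. I will regress those averages on the three deletions, their pairwise products and the three-way product, allowing for assay batch.
6. I will inspect the residuals and plot the individual strains by class, to see whether a few odd cultures drive any term.
7. I will report the interactions involving GPH1 with confidence intervals, and state that genotypes were called from whole-genome coverage.

The plate photographs can stay in the archive, since nothing in this analysis relies on them. There is no bench work to schedule, and I can begin merging the files this afternoon.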